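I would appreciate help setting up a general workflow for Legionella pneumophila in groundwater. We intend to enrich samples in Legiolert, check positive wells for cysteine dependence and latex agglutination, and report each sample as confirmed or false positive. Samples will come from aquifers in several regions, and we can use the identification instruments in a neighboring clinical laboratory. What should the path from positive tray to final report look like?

Add a third category, presumptive L. pneumophila, for any positive that grows without cysteine or fails latex. Some Legiolert wells containing the species do both, so even the two results together cannot exclude it. This is known in Southern Nevada groundwater tested with Oxoid latex, and you should treat it as possible in your aquifers.

Settle presumptive samples by mip qPCR or MALDI-MS directly on well fluid. Neither relies on cysteine dependence or latex antigens, and either largely recovers the missed positives. For your neighbors' MALDI instrument:

1. Centrifuge 1 mL from a large positive well at 13,000 × g for 2 minutes.
2. Wash the pellet in 1 mL LC/MS-grade water and resuspend in 300 µL.
3. Add 900 µL ethanol, centrifuge, remove all supernatant and air-dry for at least 5 minutes.
4. Resuspend in 25 µL 70% formic acid, add 25 µL acetonitrile and centrifuge.
5. Spot 1 µL supernatant in duplicate, dry and overlay with 1 µL HCCA matrix.

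Report the sample as confirmed when at least one L. pneumophila score exceeds 2.00. Otherwise, test further positive wells before issuing a false-positive report.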